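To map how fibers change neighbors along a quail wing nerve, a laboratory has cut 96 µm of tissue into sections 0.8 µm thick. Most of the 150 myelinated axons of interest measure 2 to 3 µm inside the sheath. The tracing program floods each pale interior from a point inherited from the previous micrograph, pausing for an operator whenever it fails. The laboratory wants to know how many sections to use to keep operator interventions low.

Each transfer of a point is an opportunity to fail. Following N axons over length L at spacing s takes about NL/s transfers. If each fails with probability p(s), the expected number of corrections is

C(s) = N × (L/s) × p(s).

Keeping every kth section therefore gives

C(ks)/C(s) = p(ks)/[k × p(s)].

Skipping helps only if the failure probability grows less than k-fold.

A straight, tilted tube would suggest no failures until its sideways shift exceeded its radius. Real axons also wander, change shape and sit in imperfectly aligned images. Below about 4 µm, their interiors offer few pixels to absorb those disturbances, and p tends to grow more than k-fold.

For planning, take the ratio of totals as about 1.35 at 1.6 µm and 1.45 at 2.4 µm. Both exceed one, so the laboratory should trace all 120 sections.

These factors rest on limited evidence and do not follow from the algebra. To check them, trace the same representative axons over one short stretch at all three spacings and compare total stops.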